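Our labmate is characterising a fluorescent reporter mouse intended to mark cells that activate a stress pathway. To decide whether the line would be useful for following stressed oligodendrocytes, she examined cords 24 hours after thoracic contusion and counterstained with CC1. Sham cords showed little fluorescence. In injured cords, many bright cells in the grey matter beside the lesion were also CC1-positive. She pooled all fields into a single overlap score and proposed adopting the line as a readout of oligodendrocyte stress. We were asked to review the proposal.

We advise holding the decision until the bright cells have been identified independently. The injury that switches on the reporter can also change what CC1 labels. By 24 hours, neurons in grey matter near a contusion can stain with it, so even a reporter active only in neurons could earn a high overlap score. Good CC1 specificity in shams would not rule this out, as those neurons have not been injured.

Reporter positivity among CC1-labelled cells is a weighted average, f × N + (1 − f) × O. The weight f is the share that are neurons, N is their reporter-positive rate, and O is the rate among genuine oligodendrocytes. Her proposal depends on O, which the pooled score does not isolate. The neuronal labelling is sparsely documented, and its extent and duration are unknown, so f must come from her own tissue.

1. She should undo the pooling and tabulate grey and white matter at matched distances from the epicenter.
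2. She should image the reporter, CC1 and NeuN in the same sections. Comparing how often individual CC1-positive cells contain NeuN in injured and sham grey matter provides an estimate of f.
3. She should review morphology, since NeuN can fade after trauma. Broad cell bodies with large, lightly stained nuclei should be suspected of being neurons regardless.
4. Above all, she should accept grey matter cells as oligodendrocytes only when they carry both CC1 and a nuclear lineage marker such as SOX10. Each animal then contributes separate reporter rates for verified oligodendrocytes and neurons.
5. She should check that injury still raises the rate in verified oligodendrocytes. White matter, where CC1 stays dependable, is a useful additional test, though it leaves grey matter identity open.

The line may yet prove suitable. Meanwhile, its record should describe the grey matter cells as unidentified and possibly neuronal, and make CC1-based oligodendrocyte claims for white matter alone.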